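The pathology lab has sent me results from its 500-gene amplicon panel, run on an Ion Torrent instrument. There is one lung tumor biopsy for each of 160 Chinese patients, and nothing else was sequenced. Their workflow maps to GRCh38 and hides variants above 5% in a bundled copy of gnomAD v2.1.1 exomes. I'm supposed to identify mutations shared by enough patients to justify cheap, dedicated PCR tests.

What separates inherited from acquired changes here? Only that bundled table does. Deep panel sequencing makes the calls more certain, but it cannot supply an entry the table lacks, and even very common coding alleles can be absent. I could end up designing a test for an ordinary polymorphism.

My priority is to export the unfiltered calls, normalize them and attach current East Asian gnomAD exome frequencies. Unmatched alleles will be labeled unknown. I'll add current genomes, ExAC, 1000 Genomes and a Chinese reference panel, rejecting a variant if any of them puts it above 5%.

For exomes, an upgrade can raise removals by tens of percent. I can't assume that size for amplicons, so I'll filter this call set with each release and divide the extra removals by the old count. I'll read through those extras too, in case I'm losing true mutations.

Before ordering primers, I'll query another local resource and flag targets whose allele fraction is 40–60% in most carriers. Only normal tissue from those patients can confirm that a target is somatic.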